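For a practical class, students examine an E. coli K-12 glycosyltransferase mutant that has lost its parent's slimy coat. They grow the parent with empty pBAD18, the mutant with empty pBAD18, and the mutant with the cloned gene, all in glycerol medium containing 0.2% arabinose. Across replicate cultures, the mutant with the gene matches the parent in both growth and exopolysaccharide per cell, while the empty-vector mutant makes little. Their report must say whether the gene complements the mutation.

**1. Most people would first compare the induced strain with the two empty-vector controls. How is that done?**

Take polysaccharide divided by cell density at a comparable growth phase, and compute 100 × (C − M)/(W − M). Here C stands for the mutant bearing the gene, M for the mutant control and W for the parent control. Because C matches W, rescue is essentially complete.

**2. When can relying on an induced culture mislead, and does that apply here?**

It can mislead when rescue is poor. Heavy expression from a multicopy plasmid sometimes suppresses polysaccharide or delays growth, disguising a correct gene. One would then look for rescue without arabinose and for harm in the induced parent carrying the construct. These induced cells grow normally and make the full amount of polymer, so no such suppression is hiding the answer.

**3. What should the report conclude?**

It should state that the cloned gene complements the defect at 0.2% arabinose, and show the replicate values for all three strains. That conclusion needs no dose series or additional strain.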